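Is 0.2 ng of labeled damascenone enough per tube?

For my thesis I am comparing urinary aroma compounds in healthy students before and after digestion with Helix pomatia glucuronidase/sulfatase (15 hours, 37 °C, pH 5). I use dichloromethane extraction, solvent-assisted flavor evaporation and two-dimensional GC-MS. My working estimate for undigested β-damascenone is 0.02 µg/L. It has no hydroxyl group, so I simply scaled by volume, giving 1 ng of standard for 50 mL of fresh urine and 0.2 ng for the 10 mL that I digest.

Best answer: Put about 6 ng into each digested sample, and keep 1 ng for the fresh ones. Damascenone can climb around thirtyfold under your conditions despite having no hydroxyl group. The calculation is therefore 0.02 ng/mL × 10 mL × 30. With 0.2 ng, you could have thirty times more analyte than standard, far outside a curve running from 1:5 to 5:1.

Spike at the end of the digestion. The damascenone factor is particularly uncertain, so try it on a few students' urines individually and retune toward 1:1 before committing the rest. Look for newly overlapping peaks too, and expect some donors to need a second run.

If methional or dimethyl trisulfide is on your panel, give it similar attention, allowing for a rise of roughly ten- to fifteenfold.

In your thesis, avoid calling the difference "damascenone glucuronide". An enol glucuronide is only a hypothesis, and secondary reactions could contribute. You can say that treatment released or formed the additional material.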